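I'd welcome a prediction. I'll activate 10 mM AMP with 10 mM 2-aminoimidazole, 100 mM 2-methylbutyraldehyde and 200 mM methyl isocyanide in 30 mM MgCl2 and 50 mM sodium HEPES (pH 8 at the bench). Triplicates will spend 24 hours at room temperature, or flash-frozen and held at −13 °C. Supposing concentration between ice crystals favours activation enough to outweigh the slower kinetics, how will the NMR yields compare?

Methyl isocyanide and the aldehyde combine with the phosphate of AMP to form a reactive imidoyl intermediate, which 2-aminoimidazole attacks to give the phosphorimidazolide. Water competes for that intermediate, so with only 10 mM of the nucleophile, much of the activation at room temperature is wasted.

At −13 °C, most of the water becomes ice and the solutes collect in the liquid between the crystals. Your mixture is roughly 0.5 osmolal, and liquid in equilibrium with ice at that temperature is roughly 7 osmolal, so whatever stays dissolved is concentrated on the order of tenfold. That favours both assembly of the intermediate and its capture by 2-aminoimidazole, while the cold also slows hydrolysis of the product.

One might wonder whether freezing moves the pH enough to undo the gain. Cooling raises the pKa of HEPES by roughly half a unit over this range, but HEPES is not prone to the drop of several units that sodium phosphate can undergo on freezing. A modest shift may alter the size of the advantage, but gives little reason to expect a reversal when concentration already outweighs the slower kinetics.

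The exact percentages will have to come from integrating the phosphorus NMR signals after thawing, but the direction follows from your assumption. The frozen triplicates should give a higher yield of 2-aminoimidazole-activated AMP at 24 hours than those kept at room temperature.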